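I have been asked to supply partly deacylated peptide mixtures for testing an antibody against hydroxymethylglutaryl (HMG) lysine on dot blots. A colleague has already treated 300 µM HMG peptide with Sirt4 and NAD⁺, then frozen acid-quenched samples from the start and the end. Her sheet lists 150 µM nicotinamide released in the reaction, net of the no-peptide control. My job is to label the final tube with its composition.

Most people would divide 150 by 300 and write "half deacylated" on the tube. That requires every cleaved NAD⁺ to remove one HMG group, which I cannot assume. Although acetyl peptide behaves that way, HMG peptide also prompts Sirt4 to hydrolyze NAD⁺ and leave the lysine modified. Her control had no peptide to provoke this, so the excess is still in her number.

If roughly 40% of the nicotinamide reflects deacylation, the reaction ended with about 60 µM product and 240 µM HMG peptide. It would be only a fifth deacylated, and we might blame the antibody for an unexpectedly strong spot.

That factor is too weakly established for labeling a standard. I will run both frozen samples on LC-MS against standards of each peptide form, allow for the quench dilution, and confirm that substrate lost equals product gained. Those measured concentrations go on the label. I will also record f = product formed / net nicotinamide, so that we can estimate product in identically prepared batches as f × nicotinamide.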